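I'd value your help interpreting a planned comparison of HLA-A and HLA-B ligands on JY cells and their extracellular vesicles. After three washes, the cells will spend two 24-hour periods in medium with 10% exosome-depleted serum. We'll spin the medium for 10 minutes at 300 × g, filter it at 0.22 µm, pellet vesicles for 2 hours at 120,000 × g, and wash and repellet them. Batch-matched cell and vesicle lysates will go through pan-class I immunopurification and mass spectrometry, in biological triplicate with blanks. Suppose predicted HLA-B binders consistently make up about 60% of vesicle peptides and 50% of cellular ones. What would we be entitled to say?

This preparation selects material by size and sedimentation. The 300 × g spin removes cells, the 0.22 µm filter removes larger particles, and the two ultracentrifugation steps collect small vesicles while leaving most soluble protein behind. Pan-class I capture then recovers peptide–HLA complexes from both lysates in the same way. JY suits the comparison because it is homozygous for HLA-A*02:01 and HLA-B*07:02, whose peptide motifs are easy to distinguish.

With only a slow clearing spin, one might wonder whether dying cells contribute to the pellet. However, apoptotic bodies are mostly around a micrometre or larger, so the filter removes them along with most debris. Some small fragments could pass, but to explain your result they would have to be both abundant and richer in HLA-B than the cells they came from. Fragments carrying the general cellular mixture would pull the vesicle value towards 50%, slightly shrinking the difference.

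You would be entitled to say that the class I peptide repertoire identified in JY small extracellular vesicles is modestly enriched for predicted HLA-B ligands relative to that of the parent cells, at about 60% versus 50%. That is a difference of ten percentage points, or roughly 1.2-fold, in the share of identified peptides. Show the three paired values so that readers can see the consistency across batches.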